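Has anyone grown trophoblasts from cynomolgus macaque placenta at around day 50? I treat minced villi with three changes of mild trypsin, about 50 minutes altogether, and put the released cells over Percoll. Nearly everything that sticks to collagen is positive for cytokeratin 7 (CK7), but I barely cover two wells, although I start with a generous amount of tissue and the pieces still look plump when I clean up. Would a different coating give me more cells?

**Best answer:** Look at those plump pieces first. Early rhesus villi can release their plentiful, adherent trophoblasts only after the opening digests, with little stroma remaining after Percoll and plating. Add five agitated 30-minute rounds in 0.2% trypsin at 37 °C, bringing each harvest to 10% serum. Your species may differ, so purify and plate all eight separately. Co-stain for vimentin at 24 hours, because double-positive cells make poor fractions look pure. Keep productive, well-attached rounds where 100 × (CK7-positive − double-positive) / total nuclei reaches 90%.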